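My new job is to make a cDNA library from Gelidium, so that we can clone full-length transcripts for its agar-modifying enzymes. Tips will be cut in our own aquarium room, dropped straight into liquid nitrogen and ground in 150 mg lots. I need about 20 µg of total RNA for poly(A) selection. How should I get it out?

Decay between harvest and bench is the usual fear with seaweed, but these tips will be frozen as they are cut. The real decision is how much purification to spend on a delicate molecule in a daunting matrix. Elaborate cleanup consumes some of what it is meant to rescue, so it needs a better justification than a sticky sample.

Letting the agar push me into CTAB and lithium chloride would leave me with less RNA, and perhaps with broken transcripts missing their 5′ ends. That method mainly benefits phenolic-rich browns. Agar-producing reds probably gain more from having their RNases stopped fast.

On the limited evidence available, guanidine lysis and a silica column give such reds at least four times as much or thereabouts, generally in better condition. I will run three lots through a standard guanidine-based plant column kit, adding lysis buffer while the powder is still frozen. I hope for about 10 µg each, and will pool only extracts with a 28S/18S ratio of 1.0 or more.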